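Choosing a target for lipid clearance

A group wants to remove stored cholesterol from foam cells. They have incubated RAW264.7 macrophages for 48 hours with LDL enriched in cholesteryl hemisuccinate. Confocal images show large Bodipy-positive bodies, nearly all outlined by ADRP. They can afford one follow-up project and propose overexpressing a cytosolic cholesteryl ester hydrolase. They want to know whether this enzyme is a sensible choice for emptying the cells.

The hemisuccinate in the LDL is the warning sign. After this loading, ADRP can form convincing rings around lipid that other evidence places in endolysosomes. A cytosolic hydrolase cannot reach esters behind a lysosomal membrane, so the project depends on testing the ringed bodies themselves.

Repeat the loading in serum, monitor viability, and include native and acetylated LDL controls. Stain LAMP-2, ADRP and Bodipy together, then draw intensity profiles through single confocal slices. Set a ring threshold that leaves acetylated LDL droplets negative. LAMP-2 peaks flanking Bodipy identify an endolysosome, whatever ADRP shows. Only ADRP-positive bodies without that ring count as droplets. Divide each class's volume by total Bodipy volume per cell, listing double-positive and unresolved bodies separately.

If droplets dominate, the hydrolase is reasonable. If endolysosomes dominate, study lysosomal processing instead. The evidence comes from one cell line at high doses, and findings vary between laboratories, so confirm your assignment before committing. A 96-hour chase without particles should substantially deplete droplets while trapped lipid persists.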